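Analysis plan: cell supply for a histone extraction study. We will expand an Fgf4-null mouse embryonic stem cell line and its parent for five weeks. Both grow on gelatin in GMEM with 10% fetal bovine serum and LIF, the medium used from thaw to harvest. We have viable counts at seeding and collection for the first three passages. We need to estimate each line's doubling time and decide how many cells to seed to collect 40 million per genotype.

Keep both lines in their present medium and calculate the expansion from routine passage counts.

Fgf4-null cells need special maintenance when they spend long periods in serum-free 2i+LIF, where their proliferation can fall severely even though MEK is already inhibited. In that setting, we would add 10% fetal bovine serum and remove it at least one day before experiments. Our cells are in conventional serum+LIF throughout, so that concern gives us no reason to change the medium or add a withdrawal step.

The analysis will proceed as follows.

1. For each line and passage, we will divide viable cells collected by viable cells seeded to obtain the fold expansion, F. We will also record the elapsed time, t, in hours.

2. We will calculate doubling time as t × ln(2)/ln(F). The first passage after thawing will be reported separately because it includes recovery from freezing.

3. We will add up log2(F) across passages and plot the total against days in culture. This is the ordinary check that a stock is growing steadily.

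4. We will set each line's split ratio from its own counts, going no thinner than 1:F, so that density does not drift downward from one passage to the next.

5. With k passages remaining, we will seed at least 40 million divided by F^k, using recent values of F at the same passage interval. If F were 5 with two passages left, the minimum would be 1.6 million cells, with all their progeny carried forward. We will add a margin for handling losses.

6. We will collect both genotypes at similar density and at the same time after feeding, using one serum lot.

The report will give each line's doubling time and its spread across passages. These estimates will apply to serum+LIF, the condition in which they were measured.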